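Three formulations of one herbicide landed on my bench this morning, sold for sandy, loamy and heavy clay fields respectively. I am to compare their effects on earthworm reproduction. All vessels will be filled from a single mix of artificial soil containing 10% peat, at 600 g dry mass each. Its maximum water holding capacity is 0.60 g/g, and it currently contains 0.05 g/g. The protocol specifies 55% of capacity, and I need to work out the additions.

My first question is whether one percentage will give every worm equally available water. It can fail to do so when a test includes natural soils, since fine pores retain water at high suction and a clay can be too dry even at 60% of capacity. That kind of comparison calls for retention curves and matched suction.

Here, though, sand, loam and clay appear only on the product labels. Every vessel gets the same artificial mix, so equal water content and equal packing already give equal suction. The ordinary 40–60% range suits this material, and I'll follow the protocol as written.

My target is 0.55 × 0.60 = 0.33 g of water per gram of dry soil. Each vessel therefore needs 600 × (0.33 − 0.05) = 168 g. If I deliver the herbicide in 30 g of water, another 138 g goes in after mixing. Controls get the same total as plain water.

I'll record starting weights, replace losses weekly, and compare the formulations' dose responses once the controls have met the usual validity criteria.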